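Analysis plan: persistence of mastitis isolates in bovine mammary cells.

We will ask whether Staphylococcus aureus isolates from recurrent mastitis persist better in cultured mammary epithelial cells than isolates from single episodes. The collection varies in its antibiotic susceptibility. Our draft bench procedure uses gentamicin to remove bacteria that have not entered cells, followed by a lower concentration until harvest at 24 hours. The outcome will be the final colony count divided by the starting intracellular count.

Before comparing the groups, we will split every isolate's wells after the kill step between the lower gentamicin concentration and antibiotic-free medium. The kill step will use a dose that eliminates every isolate in our medium within one to two hours, followed by thorough washing and baseline lysis. At harvest we will plate supernatants as well as lysates, because a day without drug may permit extracellular growth.

Giving all isolates the same dose is insufficient assurance. In mouse bone marrow-derived macrophages, continued kanamycin that hardly kills in medium depresses counts of two Burkholderia species, particularly the more sensitive one, although they otherwise multiply similarly. Whether this carries over to staphylococci, gentamicin or mammary cells is not established.

We will calculate persistence in each medium and compare both the individual values and the gaps between isolates. Gentamicin will be retained only if it alters neither. If it alters either, the primary analysis will use antibiotic-free wells, harvested while supernatants still contain few bacteria.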